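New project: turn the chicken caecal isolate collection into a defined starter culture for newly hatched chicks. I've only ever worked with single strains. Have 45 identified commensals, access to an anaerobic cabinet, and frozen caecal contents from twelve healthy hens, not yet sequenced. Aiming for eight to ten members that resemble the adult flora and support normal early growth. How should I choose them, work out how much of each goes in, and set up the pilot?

Sequence DNA from all twelve caecal samples first, then choose isolates matching taxa found in most hens. Cover the main functions with Bacteroidaceae, butyrate-producing Lachnospiraceae and Ruminococcaceae, and a lactobacillus or two, screening out toxin genes and transferable resistance.

Start with equal viable counts, because read shares aren't cell counts and the gut will reset the ratios. Grow strains separately in prereduced medium, calibrate OD against CFU for each, and mix anaerobically just before dosing, at about ten million CFU per strain per chick.

With ethical approval, dose orally on hatch day, comparing the mix, carrier alone and pathogen-screened caecal contents. Use at least three separate pens of five chicks each per treatment, since penmates share microbes. Track weight, sample caeca on days 7 and 14, and replace strains that don't establish.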